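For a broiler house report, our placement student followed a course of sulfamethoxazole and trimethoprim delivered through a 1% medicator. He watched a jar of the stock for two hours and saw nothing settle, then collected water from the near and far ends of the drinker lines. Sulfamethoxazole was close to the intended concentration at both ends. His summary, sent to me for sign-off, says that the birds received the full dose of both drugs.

Letting one ingredient stand for both is common, but it assumes that their ratio survives the medicator and pipework. Trimethoprim can fall to a small fraction of target while the sulfonamide arrives in full, even when nothing visibly settles. Only measurement will show whether that happens with this product.

Before I sign, he should assay both drugs in drinker samples spanning the day. For each drug, he should multiply mg/L by the L/kg drunk in each interval and add the results. Meanwhile, the summary should list the trimethoprim dose as "not determined".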